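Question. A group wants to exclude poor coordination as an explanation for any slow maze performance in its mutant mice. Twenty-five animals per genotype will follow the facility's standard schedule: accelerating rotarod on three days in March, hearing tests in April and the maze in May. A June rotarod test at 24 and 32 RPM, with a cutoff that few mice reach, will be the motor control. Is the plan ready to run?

Model answer. The control measurement is taken on a return visit to a challenge. Systems often respond less to what they have already experienced, probably because they adapt, and a defect can then persist behind a normal reading. Cells under chronic mild stress, for instance, can show ordinary levels of stress markers, possibly damped by feedback, while their stress pathway remains active.

Here March supplies the experience, and June latency is the marker. Because latency reflects skill as well as coordination, mutants could learn their way up to control performance. The group might then blame memory for a maze result that is really motor.

The plan therefore needs changing. Although support comes from a single line, brief accelerating practice may mask a deficit at every fixed speed. Equal training, large groups and the lack of a ceiling do not exclude this. Reserve naive littermates for the fixed-speed test at maze age. Failing that, add two trials on a rapidly reversing rod in June, beside the familiar protocol. Any null from the original mice must state their March training and leave a compensated deficit open.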